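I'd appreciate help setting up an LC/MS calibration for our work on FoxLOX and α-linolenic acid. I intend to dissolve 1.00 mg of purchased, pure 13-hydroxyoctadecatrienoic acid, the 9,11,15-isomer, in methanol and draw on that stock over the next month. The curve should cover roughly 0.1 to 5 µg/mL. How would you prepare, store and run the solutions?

Methanol is a good choice for this stock. The material that needs care is the ether extract of a FoxLOX incubation with α-linolenic acid, which contains two 9-methoxy-16-hydroxy trienes in equal amounts after methanol handling. Your vial holds a single, ordinary hydroxy fatty acid. Only two of its three double bonds are conjugated, and it comes with no epoxytriene or conjugated triene diol, so there is no reason to compare storage solvents.

1. Let the sealed vial reach room temperature. If the standard comes in solution, remove the shipping solvent under gentle nitrogen and redissolve it at once.
2. Transfer the whole 1.00 mg with methanol rinses into a 10.0 mL volumetric flask and fill to the mark. This gives 100 µg/mL, or about 340 µM.
3. Check a tenfold dilution against a methanol blank at the diene maximum near 235 nm. Calculate its concentration with the supplier's absorption coefficient.
4. Dispense the stock into amber glass vials with PTFE-lined caps. Flush them with nitrogen or argon to limit oxidation, and store them at −20°C or colder, following the supplier's instructions.
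5. On each measurement day, warm one vial before opening it and dilute 200 µL to 2.00 mL, giving 10 µg/mL.
6. Bring 10, 25, 50, 100, 250 and 500 µL of that solution to 1.00 mL each, keeping the final solvent composition constant. The calibrants will contain 0.1, 0.25, 0.5, 1, 2.5 and 5 µg/mL.
7. Inject a blank and then the calibrants in rising order, monitoring m/z 293 in negative mode.
8. Fit area against concentration over the linear range, and repeat a middle calibrant at the end to check for drift.

Go ahead and make up the month's stock in methanol.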